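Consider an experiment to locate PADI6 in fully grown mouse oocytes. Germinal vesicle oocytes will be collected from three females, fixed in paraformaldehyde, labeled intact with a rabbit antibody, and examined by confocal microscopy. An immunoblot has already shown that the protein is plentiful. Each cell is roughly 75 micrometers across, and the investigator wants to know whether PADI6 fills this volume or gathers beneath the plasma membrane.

Stain on the day of collection, with one hour in primary antibody at room temperature. Such large cells seem to call for overnight incubation, but after paraformaldehyde fixation this gives lattice proteins such as PADI6 and MATER a false cortical ring around a nearly blank interior.

Elapsed time is the main cause. Even a night in buffer before staining produces the ring, and neither extra detergent nor a warmer overnight incubation removes it. Incompletely fixed protein probably moves, although this is unproven.

1. Fix fresh oocytes in 4% paraformaldehyde for 30 minutes, then wash.
2. Permeabilize in 0.5% Triton X-100 for 30 minutes.
3. Wash three times for five minutes in PBS with 1% BSA and 0.5% normal serum.
4. Proceed directly to primary antibody for one hour at room temperature.
5. Wash, apply secondary antibody for one hour at room temperature, wash again, and mount.
6. Draw intensity profiles across unsaturated equatorial images. Divide mean cortical intensity by mean interior intensity, excluding the nucleus. Expect a value near one.

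If a pause is necessary, hold the cells in buffer at 4 °C after the primary. If a long primary is unavoidable, fix in 10% neutral buffered formalin, which partly rescues interior signal and helps PADI6 more than MATER.

Confirm any cortical enrichment in paraffin sections or cryosections, where antibody meets the interior directly. A normal tubulin or MSY2 co-stain is insufficient, because these proteins are much less affected.

The evidence is limited and results differ among laboratories, so the effect may not hold everywhere. One hour is a working condition, and other proteins or species may need longer. Test your own material by staining some cells immediately and others after a night in buffer. A ratio that rises with waiting indicates an artifact.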